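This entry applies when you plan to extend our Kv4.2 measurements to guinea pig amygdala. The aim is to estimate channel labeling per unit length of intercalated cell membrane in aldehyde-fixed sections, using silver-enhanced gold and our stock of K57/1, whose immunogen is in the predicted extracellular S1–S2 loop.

1. Permeabilize pilot sections and score both membrane sides. In fixed rat and mouse intercalated cells, K57/1 labels the cytoplasmic side despite its immunogen. Guinea pig needs its own check.
2. Label neighboring sections for the Kv4.2 C-terminus, because matching patterns support specificity.
3. Include wild-type and knockout mouse sections to verify that this lot's signal requires Kv4.2, at least in mouse.
4. Confirm inner-side gold on replica P-faces, since replicas have different weaknesses.
5. Count whichever side passes these checks, so that real signal is kept.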